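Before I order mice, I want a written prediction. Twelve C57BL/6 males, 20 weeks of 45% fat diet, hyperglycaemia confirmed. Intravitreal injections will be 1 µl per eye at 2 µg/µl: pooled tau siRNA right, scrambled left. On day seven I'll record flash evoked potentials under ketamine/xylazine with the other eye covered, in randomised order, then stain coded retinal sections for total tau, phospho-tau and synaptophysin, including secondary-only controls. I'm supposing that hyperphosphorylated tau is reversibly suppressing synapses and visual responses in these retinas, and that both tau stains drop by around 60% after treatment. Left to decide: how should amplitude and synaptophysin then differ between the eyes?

Intravitreal siRNA reaches the inner retina, including the ganglion cells whose axons carry the flash response to the brain. It degrades tau mRNA, so normal and hyperphosphorylated tau both decline as existing protein turns over. Covering one eye lets each eye's pathway be tested separately, and the scrambled eye shares the animal's diet, glycaemia and anaesthesia, as well as the injection procedure and RNA load.

Could losing normal tau damage the neurons enough to mask a benefit? That would require adult retinal neurons to depend acutely on a full complement of it. Here roughly 40% remains, the reduction lasts a week at most, and other microtubule-associated proteins overlap with tau in function. Even mice with no tau develop a broadly functional nervous system. Meaningful damage from this brief, partial reduction is unlikely, and it doesn't alter the prediction.

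On the stated supposition, removing about 60% of the phospho-tau should relieve suppression of synapses that are still capable of recovery. The size of the gain can't be calculated from the knockdown, and recovery need not be complete.

I expect stimulation of the right, tau siRNA eye to give a larger evoked potential amplitude than stimulation of the left, scrambled eye. The right retina should also show stronger synaptophysin staining, most clearly in the inner plexiform layer. Both will be analysed as paired right-minus-left differences across the twelve mice.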